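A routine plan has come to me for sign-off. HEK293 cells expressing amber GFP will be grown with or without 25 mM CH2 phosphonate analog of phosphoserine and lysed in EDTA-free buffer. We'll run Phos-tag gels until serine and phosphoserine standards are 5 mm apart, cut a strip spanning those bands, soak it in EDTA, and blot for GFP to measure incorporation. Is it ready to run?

Poor transfer is the familiar complaint about these gels, but the EDTA soak already addresses that.

What bothers me is that both the stopping rule and the viewing window are defined by reference compounds, neither of which is the thing being measured. Anything that behaves unlike its references can then be missed without any control failing.

The plan evidently expects the analog between the standards, as its pKa would suggest. It can actually sit well above both, and a run that resolves those standards can leave it diffuse. This is unexplained and rests on one GFP site, but it is the sensible default. We could throw our product away with the top of the gel and report no incorporation.

So it isn't ready. I'll add an analog GFP standard from E. coli and start with an 8% gel at 25 mA for 100–120 minutes, shortening the run if that band smears. The 5 mm rule goes, since serine and phosphoserine may co-migrate. We'll transfer the whole resolving gel, identify the high band that matches the new standard and is absent without analog, and report upper / (upper + lower).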